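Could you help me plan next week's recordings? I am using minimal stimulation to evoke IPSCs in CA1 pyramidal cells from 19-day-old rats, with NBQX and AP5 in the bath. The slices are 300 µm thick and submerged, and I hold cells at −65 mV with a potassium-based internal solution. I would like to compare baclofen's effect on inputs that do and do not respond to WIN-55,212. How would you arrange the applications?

Limit WIN to a 2-minute pulse at 1 µM, with the bath flowing at 10-12 ml/min and held near 32 °C. That is enough to classify an input and can wash out unaided. The customary 10 minutes or more would leave suppression lingering into your baclofen test, and antagonist reversal would keep the receptors occupied.

Beforehand, stimulate just above threshold every 10 seconds for 5 minutes. Compare the mean during the dip, counting failures, with equally long pieces of that record. Sensitive inputs keep roughly 60% of their amplitude, though they vary widely.

Rinse in drug-free solution for about 5 minutes, and require a stable return to the baseline range. Extend the rinse or reject any cell that falls short. This check matters because reversibility has not been widely tested.

Next, give 10 µM baclofen for 5 minutes, measuring over minutes 3-5. Replace it with 5 µM CGP55845, where recovery argues against rundown. If you care about receptor crosstalk, give some cells baclofen first, since a normal amplitude cannot prove that all the WIN has gone.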